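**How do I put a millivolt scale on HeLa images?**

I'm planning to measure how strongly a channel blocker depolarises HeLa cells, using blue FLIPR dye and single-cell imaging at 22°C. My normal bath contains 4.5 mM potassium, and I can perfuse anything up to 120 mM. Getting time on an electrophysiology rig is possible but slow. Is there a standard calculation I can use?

**Best answer:** Try a Nernst fit, which also helps you judge whether potassium dominates your cells' potential. That varies even between HEK cultures, so don't take it for granted in HeLa.

Perfuse 20, 40, 80 and 120 mM K⁺, swapping out Na⁺ and leaving dye and quencher unchanged. After about 30 seconds in each, record background-corrected fluorescence relative to baseline, F/F0. Plot ln(F/F0) against ln(K/4.5), omitting everything at or below 10 mM, and don't force the line through zero. Its slope is the apparent charge, |z|, and ΔV = (25.4 mV/|z|) × ln(F/F0).

You will often see Goldman-Hodgkin-Katz recommended, with someone else's permeabilities. In some HEK cultures, that cuts responses by a third to a half, apparently by crediting other ions with too much influence. Nernst there is within about 10% of voltage clamp.

Now compare your slope with the clamp value of 0.7. At 1 or higher, I'd worry that your millivolts are too small. Far below 0.6, they might be twice the truth or more. Proceed with a straight line around 0.6–0.7, and book the rig for anything else.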